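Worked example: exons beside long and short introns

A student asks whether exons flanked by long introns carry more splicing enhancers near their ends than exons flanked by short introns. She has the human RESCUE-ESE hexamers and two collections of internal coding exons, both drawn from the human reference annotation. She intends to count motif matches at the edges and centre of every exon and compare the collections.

Both collections come from one species and are scored with one list, which is well validated for that species. The ordinary scan is therefore appropriate. Extra validation becomes necessary when separately predicted lists are used across species, because a list with unusual composition that opposes the amino acid trends at boundaries can masquerade as an evolutionary difference. The largely C-rich zebrafish list is an example. Here there is no second list to create that effect.

The student should define two flanks and a core of fixed width, excluding exons too short to keep them separate. For each region, she divides the number of matches by the number of hexamer windows, which is the region's length minus five. She then compares each flank with the core and contrasts the two collections, resampling genes to obtain confidence intervals.

As in any comparison by intron size, the collections should be matched for exon length and checked for differences in GC content. A remaining contrast can be reported as an association between intron length and predicted enhancer density.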